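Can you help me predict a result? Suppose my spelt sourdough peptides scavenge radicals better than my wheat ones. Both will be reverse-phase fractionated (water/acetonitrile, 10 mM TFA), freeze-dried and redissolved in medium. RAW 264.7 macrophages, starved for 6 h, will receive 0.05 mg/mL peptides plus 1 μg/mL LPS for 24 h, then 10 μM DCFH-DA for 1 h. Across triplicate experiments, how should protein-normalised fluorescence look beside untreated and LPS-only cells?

If this experiment gave a misleading answer, the likeliest route would be a fall in fluorescence caused by injured cells. Dying macrophages cleave and retain the probe poorly, and untreated and LPS-only controls would not reveal damage caused by the peptides. However, 0.05 mg/mL is only about 50 μM for a 1 kDa peptide, a modest dose for food-derived peptides. Protein normalisation largely corrects for lost cells, so a false result would require a substantial population of damaged but attached cells. That is unlikely here, and a parallel viability reading would confirm it.

One step further back, TFA survives freeze-drying as a counterion. The 10 mM in the eluent does not reach the cells, though, because most of the free acid is removed. Even at a rough 10 to 20% of the preparation's mass, trifluoroacetate would be about 45 to 90 μM. This is far too little to acidify buffered medium and is unlikely to suppress the response appreciably. It should also be similar for both cereals.

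The expected result is therefore low fluorescence in untreated cells, the highest in LPS-only cells, and intermediate values with both peptide preparations, with spelt probably lower than wheat. The gap between cereals may be smaller than in the chemical assay, because uptake and stability also affect cellular activity. Such a pattern would reasonably indicate reduced LPS-induced oxidant levels, whether through direct scavenging or reduced oxidant production.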